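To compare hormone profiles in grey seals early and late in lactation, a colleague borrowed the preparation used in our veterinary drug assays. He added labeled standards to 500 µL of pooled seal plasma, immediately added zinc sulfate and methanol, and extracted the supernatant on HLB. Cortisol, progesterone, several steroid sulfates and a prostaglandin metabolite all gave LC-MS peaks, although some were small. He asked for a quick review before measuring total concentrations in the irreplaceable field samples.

The step to change comes just before precipitation. Hormones still attached to plasma proteins can be spun down with them, and freshly added standards may not track that loss. A short enzymatic digestion can recover more, probably by freeing the bound material. Adding phosphoric acid instead can cost recovery.

He should supplement the spiked plasma with proteinase K to 0.4 mg/mL and calcium chloride to 5 mM, then agitate it for 15 minutes at 37 °C. Precipitation follows with 0.1 M zinc sulfate (250 µL) and cold methanol (500 µL). After ten minutes of mixing and ten at 3,200 × g, both at 4 °C, five parts of supernatant plus three of water give about 25% methanol, ready for HLB.

Support for this approach is narrow, and seal proteins may behave differently. He should therefore split pools from both lactation stages and compare their endogenous peak areas with and without enzyme. A longer incubation will show whether release is leveling off, and an enzyme-only blank will expose interfering peaks. The field samples should wait for those checks.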